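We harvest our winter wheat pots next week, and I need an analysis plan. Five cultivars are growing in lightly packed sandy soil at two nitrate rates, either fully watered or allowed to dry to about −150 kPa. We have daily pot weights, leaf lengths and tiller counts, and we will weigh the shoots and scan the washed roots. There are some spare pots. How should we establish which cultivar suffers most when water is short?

First find out whether water shortage is causing the stunting. Even loose, sandy soil can roughly triple in strength under moderate drying, approaching 1 MPa. At 0.75 MPa, expect amply watered wheat to lose roughly a tenth to a fifth of its leaf length and a quarter to a half of its tillers. Extra nitrate does not prevent this, so a simple growth ranking may mostly reflect root impedance.

1. Before harvest, measure resistance in wet and dry pots with a 2 mm, 30° cone penetrometer. Use the spares to calibrate resistance and matric potential against water content, then convert your daily weights into histories of both stresses. Larger plants will have dried their pots sooner.

2. Compare root diameters within each nitrate rate, because nitrate also increases mean diameter. Thickening of around 10–20% in dry pots points to impedance. Water stress alone tends to leave roots unchanged or thinner.

3. Fit T = a + bS + cR, where T is final daily transpiration, S is shoot dry mass and R is root length density. Then add watering treatment. If size explains most of the variance and treatment adds little, water supply was probably secondary. This is only supporting evidence, since treatment also affects size.

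4. Put most effort into testing impedance alone. Grow all five cultivars in sand columns standing in nutrient solution, with the water table 30 cm down. Load a 14 cm surface disc with about 17 kg, using foam dummies on controls, for roughly 0.75 versus 0.2 MPa. Compare stressed-to-control ratios and rankings with your pots, since absolute biomass can differ tenfold. Agreement supports impedance as the cause.

Support for this approach is indirect and narrow, and concerns leaf length rankings in young wheat, so check tillering separately. Until the checks are done, report sensitivity to moderate soil drying and say that sensitivity to water shortage has not been shown.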